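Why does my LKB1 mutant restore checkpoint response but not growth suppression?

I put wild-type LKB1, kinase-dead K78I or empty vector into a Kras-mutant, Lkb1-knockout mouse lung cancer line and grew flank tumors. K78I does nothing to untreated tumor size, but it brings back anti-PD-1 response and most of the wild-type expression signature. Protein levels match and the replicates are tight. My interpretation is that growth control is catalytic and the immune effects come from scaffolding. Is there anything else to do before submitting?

Yes, you need a D194A line. K78I is routinely labeled kinase-dead, but it reportedly keeps something like 10% of normal activity. If gene expression and checkpoint response need only a little activity and growth suppression needs more, you get exactly your pattern with no scaffolding involved. Equal protein and tight replicates cannot distinguish those explanations.

Start by repeating the comparison with vector, wild type, K78I and D194A, keeping expression matched. D194A lacks the aspartate that binds magnesium, so it supplies the inactive condition you are missing.

Next, measure phospho-AMPK or phospho-SIK in all four lines, looking for signal above vector. On the same blot, run wild-type lysate diluted into knockout lysate, for example at 20%, 10%, 5% and 2%. Unless you can detect less than 10%, an apparently negative mutant lane tells you little.

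Then work out (mutant − vector)/(wild type − vector) for growth, treatment response and expression individually. For expression, take log values of the genes that wild type clearly moves. This measures how much phenotype came back. A weak enzyme can score close to one when the response saturates.

Now compare the mutants. Anything restored by K78I but not D194A probably needs a small amount of activity, and anything restored by neither probably needs more. Only something restored by both supports your scaffolding claim. Expect D194A to look like the knockout transcriptionally. The case is less direct for anti-PD-1 response, so treat D194A tumors too.

Finally, make sure any mutant that fails still localizes properly and pulls down STRAD and MO25, because misfolding could destroy a scaffold as well. If a constitutively active substrate, such as an activated SIK, rescues the knockout, that further favors catalysis.

If you must submit now, call K78I hypomorphic and report what it restored. Say that the split is consistent with different activity thresholds, and that scaffolding cannot be established or excluded without an inactive allele.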